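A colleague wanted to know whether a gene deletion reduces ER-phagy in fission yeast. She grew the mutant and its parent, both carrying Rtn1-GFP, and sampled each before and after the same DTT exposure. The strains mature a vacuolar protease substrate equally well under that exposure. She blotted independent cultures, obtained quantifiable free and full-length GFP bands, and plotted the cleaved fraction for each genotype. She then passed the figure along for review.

Her analysis suits her question. DTT deserves a moment's thought because it can slow the vacuolar proteases that liberate GFP. That becomes a problem when DTT is ranked against a treatment such as nitrogen starvation, since equal amounts of delivered ER may then yield unequal amounts of free GFP. A mutation that altered vacuolar digestion would cause similar trouble.

Here, both strains received the same treatment, and their substrate maturation indicates similar proteolysis during it. There is no difference in digestion to distort the comparison, and enough cleavage remains to measure.

She should keep free GFP / (free GFP + full-length Rtn1-GFP) as her measure, using unsaturated exposures with background removed. For each culture, she should subtract the pretreatment fraction, then compare the increases between genotypes and show the individual replicates. A consistently smaller increase in the mutant would support a role for the gene in DTT-induced ER-phagy. The figure can go forward on the blots, with no need for electron microscopy or additional strains.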